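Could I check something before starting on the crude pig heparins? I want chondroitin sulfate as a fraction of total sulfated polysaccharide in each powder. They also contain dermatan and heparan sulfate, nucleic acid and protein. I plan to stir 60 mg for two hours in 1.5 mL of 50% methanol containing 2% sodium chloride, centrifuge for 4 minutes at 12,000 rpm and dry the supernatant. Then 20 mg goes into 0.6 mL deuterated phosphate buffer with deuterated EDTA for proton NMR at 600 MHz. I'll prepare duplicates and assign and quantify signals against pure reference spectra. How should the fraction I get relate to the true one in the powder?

Let us follow what reaches the NMR tube, since the spectrum reports only dissolved material. For the fraction to survive preparation, every sulfated polysaccharide must be extracted to about the same extent.

Salt with roughly equal volumes of water and methanol is, however, a condition used to precipitate heparin. The sodium screens its charges and the alcohol lowers its solubility. Heparin generally comes down first, dermatan sulfate next and chondroitin sulfate at higher alcohol, with overlap depending on chain length and sulfation. The short spin would not sediment dissolved chains, but it will remove the undissolved, heparin-rich material.

How much does that matter? Suppose, for illustration, that we have 5% chondroitin sulfate and recover 80% of it, but only 20% of everything else. We would measure 4/(4 + 19), or 17%. Duplicates would agree and the reference spectra would match, so neither would reveal the bias.

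We also carry up to 30 mg of sodium chloride into the dried supernatant. Our 20 mg portion could be mostly salt, which weakens the signals without itself changing the ratio.

We should expect the measured fraction to overestimate the true one, possibly severalfold, with no fixed correction across powders. Instead, we should dissolve the whole powder directly in the deuterated buffer with EDTA. We can use two-dimensional HSQC, calibrated with known mixtures, where protein or neighbouring acetyl signals overlap, remembering that heparin is only partly acetylated. Analysing both pellet and supernatant from one extraction would show the size of the bias.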